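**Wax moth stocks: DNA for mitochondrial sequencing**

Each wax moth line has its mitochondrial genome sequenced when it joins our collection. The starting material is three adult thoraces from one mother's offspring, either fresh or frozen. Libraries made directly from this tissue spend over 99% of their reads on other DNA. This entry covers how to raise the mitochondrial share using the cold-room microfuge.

All spins take 10 minutes at 4 °C.

1. Dounce the tissue in 1 mL of chilled buffer (0.32 M sucrose, 1 mM EDTA, 10 mM Tris-HCl, pH 7.8) to release intact mitochondria. Retain an aliquot for comparison.
2. Sediment debris at 1,000 × g. Take the supernatant, which still carries considerable nuclear DNA.
3. Sediment that DNA at 6,000 × g and **save the supernatant**. Although convention calls this pellet mitochondrial, expect it to be no more enriched than whole thorax.
4. Spin the saved supernatant at 13,000 × g and extract the pellet, which holds the enriched mtDNA.
5. Verify the last two pellets by mitochondrial and single-copy nuclear qPCR. Enrichment equals 2^(pellet ΔCt − aliquot ΔCt), where ΔCt is nuclear minus mitochondrial Ct.
6. On first use, also run step 3 at 2,000, 4,000 and 8,000 × g, because these forces are not established across species. Keep whichever gives the purest final pellet with sufficient DNA.
7. Sequence shallowly first, as qPCR can flatter the preparation. Roughly a quarter mitochondrial reads is a good outcome.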